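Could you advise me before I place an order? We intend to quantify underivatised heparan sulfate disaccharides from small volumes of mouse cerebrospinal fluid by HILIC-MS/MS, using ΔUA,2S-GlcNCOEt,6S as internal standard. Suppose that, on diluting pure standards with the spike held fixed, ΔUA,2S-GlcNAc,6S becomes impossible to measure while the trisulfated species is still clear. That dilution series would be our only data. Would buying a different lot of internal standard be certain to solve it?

No, and you should spend a few injections before spending the money. This disaccharide can indeed fail ahead of the others, even in pure solvent. The internal standard probably contributes background, but the evidence is thin, and carry-over or a contaminated system could also be responsible. Even if the spike is at fault, a second lot may behave like the first.

Ignoring the problem is unsafe too. A limit borrowed from the trisulfated species could make you miss ΔUA,2S-GlcNAc,6S in the fluid, and any background in its channel could be reported as real material.

Start a sequence with nothing concentrated ahead of it. Run four vials, ideally three times each: solvent, your current internal standard alone at its usual level, an unspiked mixture giving 0.025 pmol of each disaccharide per injection, and that mixture spiked. Look through all the analyte channels, then act on what you find.

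- If the standard alone gives analyte signal and solvent doesn't, another lot is worth trying. So are different transitions or a smaller spike, though the latter may make your ratios less precise.
- If both blanks give signal, search for carry-over or contamination before ordering.
- If neither does, but adding the spike weakens the analyte, investigate ion suppression.
- If neither does, and the analyte is weak without any spike, turn to sulfate loss, adducts, adsorption and poor ionisation.

Repeat the four vials after any change, and repeat both blanks with every future lot. Should some background survive, base the reporting limit on replicate spiked blanks and call anything at their level not detected. Subtracting their mean corrects a steady offset, but the scatter stays in your result.

Order a replacement only if the blanks implicate the spike, and count it as a fix only when the spiked low mixture is measurable clearly above the new lot's own blank.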